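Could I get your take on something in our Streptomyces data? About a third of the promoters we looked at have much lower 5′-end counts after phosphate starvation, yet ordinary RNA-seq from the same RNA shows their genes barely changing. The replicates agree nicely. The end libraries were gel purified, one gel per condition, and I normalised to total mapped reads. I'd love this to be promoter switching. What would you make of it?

I'd suspect the gels before promoter switching. With one gel per condition, slightly different cuts could remove the same fragments from every starved replicate, so their agreement doesn't help. I'd check the possibilities in this order.

1. Size selection differed. Compare library traces and the fraction of raw reads containing 3′ adapter. Short inserts can survive a cut meant to exclude them, then fail to align if untrimmed, undercounting promoters that yield them. Trim and realign if needed, count short and full-length inserts separately, and plot each promoter's fold change against insert length if your reads reveal it. Remaining losses concentrated at one size extreme implicate the cut, which rescaling won't repair.

2. Normalising to total reads shifted the baseline. Strongly induced PhoP targets or extra rRNA ends can depress everything else. Remove rRNA and tRNA reads, then normalise with DESeq2 using promoters of genes that are stable in RNA-seq, and see whether the drop disappears.

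3. The ends really changed. Switching predicts that another start for the same gene rises to compensate, with altered RNA-seq coverage between the two. Without that, consider changed processing or phosphorylation of the ends.

If doubt remains, remake the libraries from the same RNA, pool them after indexing and cut once from a single lane. Then test two or three surviving candidates by primer extension on total RNA. Seeing one start fall as another rises would make switching convincing.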